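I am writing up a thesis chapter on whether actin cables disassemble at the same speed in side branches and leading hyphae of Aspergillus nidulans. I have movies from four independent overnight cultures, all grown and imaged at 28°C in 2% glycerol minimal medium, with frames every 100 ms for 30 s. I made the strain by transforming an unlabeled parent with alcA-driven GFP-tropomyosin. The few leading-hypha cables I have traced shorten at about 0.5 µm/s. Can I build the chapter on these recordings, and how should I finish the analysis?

Keep the recordings you have and measure the rates directly, with no correction for the medium.

What settles this is that you put GFP-tropomyosin into an unlabeled parent. Had the cells carried alcA-driven Lifeact, even as a second label, glycerol would have produced enough to stabilize the cables and reduce elongation to around a sixth of its usual speed. You would then have needed fresh cultures in 2% threonine with 0.01% glucose to bring expression down. Your cells have no Lifeact, and on glycerol the tropomyosin fusion is made at close to the natural level.

Finish the analysis in this order.

1. Confirm the pixel size and actual frame interval from the image files.
2. Label each tip as a side branch or a leading hypha before looking at its rates.
3. Select cables whose ends remain sharp throughout the event, applying the same rule to both groups.
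4. Measure each cable in the last frame before disassembly begins, and record that as its final length.
5. Measure it again at the end of shortening. Divide the length lost by the seconds elapsed, counting 0.1 s per frame interval.
6. Calculate elongation in the same way from the growing phases, and keep those values separate.
7. Compare the leading hyphae with the usual ranges of about 2–5 µm for length and 0.4–0.6 µm/s for either rate. Your initial shrinkage value sits comfortably within them.
8. Take a mean for each tip, then calculate the difference between branches and leading hyphae within each culture. Present all four differences with their mean and confidence interval.

If that interval is too wide to answer your question, add cultures in the same glycerol medium. Moving this strain to the threonine and glucose mixture would make its cables too faint to follow.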